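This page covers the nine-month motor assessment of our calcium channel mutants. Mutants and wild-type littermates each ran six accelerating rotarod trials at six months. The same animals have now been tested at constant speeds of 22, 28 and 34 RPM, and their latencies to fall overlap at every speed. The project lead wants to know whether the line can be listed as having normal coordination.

1. Test naive nine-month-old littermates before listing the line as normal. A few accelerating trials may let mutants compensate at every speed, and equal practice can benefit genotypes unequally.
2. If none remain, use an unfamiliar, rapidly reversing rod. Repeat the constant speeds that week, so that ageing cannot explain a new deficit.
3. Treat impairment confined to naive mice or reversals as suggesting compensation. It is not proof, since cohorts differ and reversals are harder.
4. Meanwhile, report: "No difference was detected in rotarod-experienced mice; compensation through practice cannot be excluded."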